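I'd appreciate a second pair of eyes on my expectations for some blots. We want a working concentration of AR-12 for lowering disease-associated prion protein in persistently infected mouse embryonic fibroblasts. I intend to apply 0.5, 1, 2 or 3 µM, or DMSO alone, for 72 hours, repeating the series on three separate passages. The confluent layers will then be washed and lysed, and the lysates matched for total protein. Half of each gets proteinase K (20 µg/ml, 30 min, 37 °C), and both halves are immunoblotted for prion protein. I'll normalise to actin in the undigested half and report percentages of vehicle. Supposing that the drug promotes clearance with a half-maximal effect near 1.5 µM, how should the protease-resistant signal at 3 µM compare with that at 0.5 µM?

Your top dose is approaching the range where AR-12 can harm cultured cells, so it is natural to ask whether a weaker band could just reflect toxicity. For that to happen, you would need to be loading less cellular material or harvesting mostly dying cells. You are collecting confluent layers, washing away detached cells and matching total protein before digestion, with actin as a further check. Losing some cells therefore wouldn't itself lower the signal. A mild slowing of growth would, if anything, push it upwards, since division dilutes prions. Toxicity is unlikely to change this comparison.

The protease-resistant signal should be clearly lower at 3 µM than at 0.5 µM. As a rough estimate, assume a simple dose-response curve with nearly complete clearance at saturation. The fraction remaining is then 1.5/(1.5 + dose), giving about 75% of vehicle at 0.5 µM, 60% at 1 µM, 43% at 2 µM and 33% at 3 µM. The top dose would thus leave a little under half the signal of the bottom one. A steeper curve would widen the difference, to roughly 90% versus 20% for a Hill slope of two, while a lower maximal effect would narrow it.

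Expect the three resistant glycoform bands to fade together, with a smaller change in the undigested half, which also contains normal prion protein. On those assumptions, 3 µM is the most effective working concentration in your series.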